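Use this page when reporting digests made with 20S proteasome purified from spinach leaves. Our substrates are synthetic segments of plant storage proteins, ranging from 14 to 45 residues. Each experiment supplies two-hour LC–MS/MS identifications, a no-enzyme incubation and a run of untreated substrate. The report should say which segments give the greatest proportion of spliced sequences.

1. Sort products by whether they retain an original substrate end before ranking anything. Count the first or last residue in either splice partner, and flag ambiguous cases. End-bearing products run at about half spliced and internal ones nearer one in eight, so raw rankings favor short segments, even though long ones permit more pairings.

2. Remove no-enzyme products from both groups, along with any whose junction occurs in a faulty precursor in untreated substrate. Digestion can turn deletion impurities into false splices absent from the blank, particularly with hydrophobic segments.

3. Report each group's spliced fraction and the proportion of unique products bearing an end. Rank on the internal fraction, because the synthetic ends are arbitrary. Expect this to set aside most spliced identifications.

4. Plot those three values against length, because the guide figures are uncertain for plant enzyme. The end-bearing proportion should decline while the spliced fractions stay fairly level. Otherwise, compare only similar lengths.

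5. Repeat the leading segments with independently synthesized material, since a real splice should survive a change of batch.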